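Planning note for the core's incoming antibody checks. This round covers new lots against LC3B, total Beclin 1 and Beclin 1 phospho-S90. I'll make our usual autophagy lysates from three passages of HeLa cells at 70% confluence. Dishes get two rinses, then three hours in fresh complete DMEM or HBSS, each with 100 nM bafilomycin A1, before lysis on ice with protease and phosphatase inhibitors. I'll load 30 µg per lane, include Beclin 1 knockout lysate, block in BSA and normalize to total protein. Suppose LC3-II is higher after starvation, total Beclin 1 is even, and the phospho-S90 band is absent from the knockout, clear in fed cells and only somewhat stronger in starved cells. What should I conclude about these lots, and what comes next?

The LC3B lot would be behaving as expected, since more LC3-II under a lysosomal block fits increased autophagosome formation during starvation. Even total Beclin 1 is also reasonable over three hours, provided that band disappears in the knockout. The phospho-S90 result is harder to read. Its absence from the knockout shows that the band is Beclin 1, but an antibody that also binds unphosphorylated protein would give just this pattern.

Loss of phosphate during lysis is unlikely with ice and inhibitors, and it wouldn't explain a clear fed signal. BSA avoids interference from milk phosphoproteins, total protein normalization covers loading, and fresh medium at 70% confluence argues against accidental starvation.

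My fed cells aren't untreated, though. Bafilomycin is there to preserve LC3-II, but inhibiting the V-ATPase also disturbs lysosomal nutrient sensing, and it can lower mTORC1 activity and provoke stress signaling. Three hours of that could raise S90 phosphorylation in complete medium and compress the difference I am using to judge the lot. I can't be sure it does so in these cells, but with the drug in every dish I can't distinguish a raised baseline from poor phospho-selectivity. Reblotting the same samples unchanged wouldn't help.

I'll pass the LC3B and total Beclin 1 lots and hold the phospho-S90 lot. I'll prepare fed and starved dishes with vehicle alongside the bafilomycin pair, and treat a duplicate membrane strip with lambda phosphatase beside a buffer-only strip. If phosphatase removes the band and starvation clearly raises it without the drug, the lot passes and drug-free lysates become our standard for this site. If the band is phosphatase-sensitive but induction stays modest, the lot still passes as phospho-dependent, with the weak response noted. A band that largely survives effective phosphatase treatment means the lot goes back.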